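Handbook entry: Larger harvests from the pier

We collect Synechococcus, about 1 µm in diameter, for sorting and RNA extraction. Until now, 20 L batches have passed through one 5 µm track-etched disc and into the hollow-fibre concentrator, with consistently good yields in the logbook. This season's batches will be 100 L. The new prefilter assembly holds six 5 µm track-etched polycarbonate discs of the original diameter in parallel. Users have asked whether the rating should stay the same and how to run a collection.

Keep the 5 µm rating. Scaling up puts small cells at risk when a membrane gives way to a fibrous cartridge, which can retain them within its thickness even at 20 µm. That change would call for a much coarser grade and a comparison of recoveries. Our new assembly still uses thin sheets with discrete holes, and each handles slightly less water than before, so the established procedure applies.

1. Fit fresh discs and rinse the lines with filtered seawater. Check that the discs lie flat, because a crease at the seal lets large plankton bypass them.

2. Record the starting volume and save a little water for cytometry. Also preserve an unprocessed RNA control, since handling itself alters expression.

3. Pump at the usual flow per disc and watch the pressure. Change the discs if it climbs, because a layer of debris can hold back cells that clean pores would pass.

4. Feed the filtrate through the bubble trap into the 0.2 µm hollow-fibre unit. The trap keeps air out of the fibres while the cells are concentrated.

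5. Note the concentrate's volume, set aside a counting aliquot and flash-freeze the rest within about 20 minutes of starting. Work in smaller lots if necessary, because delay gives transcripts more time to change.

6. Count both aliquots and log the yield as usual, using (final concentration × final volume) / (starting concentration × starting volume). This routine entry reveals leaks or an ageing concentrator.

7. Sort quickly into tubes chilled with dry ice. Sorting removes the other small plankton that pass a 5 µm pore, and should disturb the RNA little when it is fast and cold.

8. Read the expression results alongside the control. Processing can lower photosynthesis and nitrogen transcripts and raise chaperone transcripts, so such shifts may not reflect conditions at the pier.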